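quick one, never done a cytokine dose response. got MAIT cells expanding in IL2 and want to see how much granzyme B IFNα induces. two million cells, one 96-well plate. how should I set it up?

I'd run eight IFNα doses in triplicate for 24 hours and read intracellular granzyme B by flow.

1. Wash the cells, rest them overnight and run the assay without IL2, since it raises granzyme B by itself. If they survive poorly, keep 5 to 10 U/mL throughout.

2. Plate 40,000 cells per well in 100 µL in a round-bottom plate, with PBS in the outer wells.

3. Make eight fivefold dilutions in complete medium, starting at 20,000 U/mL and changing tips each step. Add 100 µL per well, giving 10,000 down to about 0.1 U/mL.

4. Include triplicates without IFNα, and with IL12 plus IL18 (10 and 50 ng/mL) as a positive control. That totals 1.2 million cells, leaving some for losses and staining controls.

5. Stain for viability, CD3 and MR1 tetramer (or Vα7.2 and CD161), then fix, permeabilise and stain granzyme B. You don't need brefeldin A because it is stored in granules.

6. Plot median fluorescence against log dose and fit a four-parameter curve. Expanded cells may all be positive already, so percentages can mislead.

Freeze the supernatants in case you want secreted granzyme B too. If the curve is flat, try a longer rest for a high baseline, or add a low dose of IL18 throughout, since IFNα often does little alone. If you keep IL2 or add IL18, report the curve as the response in its presence. Either may amplify IFNα's effect, and subtracting the wells without IFNα won't remove that.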